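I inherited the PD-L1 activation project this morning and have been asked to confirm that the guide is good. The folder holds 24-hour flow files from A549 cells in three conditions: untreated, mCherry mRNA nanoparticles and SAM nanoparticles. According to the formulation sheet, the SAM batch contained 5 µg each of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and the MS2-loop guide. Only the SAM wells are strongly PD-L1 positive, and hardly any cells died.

Bright wells like these can arise in two ways. The guide may be recruiting activators to the promoter, or excess MS2-p65-HSF1 (MPH) may be activating it unguided. Perhaps leftover protein acts freely once the loops are full, though that is unproven. The mCherry wells lack MPH, so I can't yet vouch for this guide.

I need a mass ratio near 0.8 : 0.00625 : 1 for dCas9-VP64, MPH and guide. Relative to guide, the old batch has 160 times that MPH, so halving it would barely help. I also can't assume that this thinly tested ratio suits A549 cells.

I'll order a scrambled guide with the same loops and formulate each RNA on its own. Wells of 100,000 cells will get 80 ng of dCas9-VP64, 100 ng of either guide, and 0, 0.1, 0.3, 0.6, 2, 6, 20 or 100 ng of MPH. I'll subtract scrambled from targeting percent positive, then pick the lowest dose near the best difference that leaves scrambled looking untreated. After co-encapsulating, I'll recheck both guides across total doses. If scrambled climbs, I'll lower MPH and test it alone.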